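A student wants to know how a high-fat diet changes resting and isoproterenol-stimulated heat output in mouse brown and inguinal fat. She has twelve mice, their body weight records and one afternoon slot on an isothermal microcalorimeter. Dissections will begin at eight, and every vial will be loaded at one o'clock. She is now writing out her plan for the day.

**1. The usual approach is to keep tissue on ice, which depresses its basal heat output. How would that distort her answer?**

Both depots would appear less active at rest than they are. Brown fat can lose about half its basal output, even in the mitochondrial preservation buffer BIOPS and after rewarming in the instrument. Its output with isoproterenol stays about the same, however. Because fold stimulation is stimulated heat divided by basal heat, the response would look misleadingly strong.

**2. What should she do between dissection and analysis?**

She should keep the explants warm and fed. Before starting, she brings high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C. Alternating between diets, she cuts brown pieces of 4–22 mg and inguinal pieces of 40–175 mg, always from the same region. She immerses them immediately and maintains 37 °C. Her five-hour wait falls within the six-hour limit.

At loading, she weighs each piece and, for a 200 µL fill, uses 200 minus its mass in mg as the volume of assay DMEM in µL. This keeps oxygen availability comparable. She adds isoproterenol to the stimulated vials just before sealing and allows about 45 minutes for equilibration. She then subtracts medium-only blanks and compares heat per gram over one window that ends before any cumulative curve flattens.

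**3. How can she tell whether the baseline survived?**

She should run unstimulated pieces harvested at eight beside pieces harvested just before one, matched for diet and depot. She then calculates the held-to-fresh ratio of basal heat per gram and its confidence interval. A narrow interval around one is reassuring, whereas a vigorous agonist response says nothing about this. The check matters because support for warm holding rests on few samples, and small losses could have gone unnoticed.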